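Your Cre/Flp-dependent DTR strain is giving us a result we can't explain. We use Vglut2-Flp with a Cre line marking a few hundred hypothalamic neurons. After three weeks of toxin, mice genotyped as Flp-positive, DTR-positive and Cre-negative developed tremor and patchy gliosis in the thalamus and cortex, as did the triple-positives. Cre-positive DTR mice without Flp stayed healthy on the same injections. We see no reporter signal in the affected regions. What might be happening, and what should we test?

Most likely, the Cre-dependent stop is failing, so Flp alone permits DTR expression in Vglut2-lineage neurons. Flp leaves that huge population behind a single stop, so even slight leak could kill many cells over three weeks. That fits the thalamus and also the cortex, where Vglut2 is expressed developmentally. Your healthy Flp-negative mice argue against nonspecific toxicity. Absent reporter does not exclude leak, because very little DTR can make a cell sensitive, and expressing cells may already be gone.

Pause dosing and distinguish three possibilities.

- Read-through of an intact stop best fits the slow, patchy damage. In toxin-naive Flp-positive, Cre-negative mice, look for DTR transcript by RT-qPCR or RNAscope, using Flp-negative littermates as the baseline.
- The stop may have been deleted, especially if a parent carried both Cre and DTR. Start here, as it is quickest: run an excision-specific PCR on ear and brain DNA from affected mice and on parental DNA. If it is deleted, rebreed from verified intact stock, keeping Cre and DTR in separate parents.
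- Cre may have been missed. Regenotype fresh biopsies with an internal control.

If the stop is intact but leaky, titrate a course of one to three doses, requiring hypothalamic cell loss in triple-positives without gliosis in Flp-positive, Cre-negative DTR littermates. Keep that genotype as your main control on identical injections, since Flp-negative or untreated mice would hide this damage. If no such window exists, inject a Cre/Flp-dependent ablation AAV locally.

Please send us the pedigrees, dose and PCR results. For now, the triple-positive phenotype cannot be attributed to your hypothalamic neurons.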